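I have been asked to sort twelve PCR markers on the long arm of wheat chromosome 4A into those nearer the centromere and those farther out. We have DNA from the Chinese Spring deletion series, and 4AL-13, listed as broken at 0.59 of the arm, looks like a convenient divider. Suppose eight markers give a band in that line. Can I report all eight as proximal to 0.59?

I can't yet. Although it looks like a terminal deletion, 4AL-13 retains sequence from near the tip, so a distal marker can give that band too. I need the whole series run side by side, with euploid, nulli-tetrasomic (lacking 4A) and arm-specific controls. Published fraction lengths misorder several distal breakpoints, so I'll order the lines by their marker patterns. If less deleted lines lack a band that 4AL-13 has, and no reordering fixes it, I'll place that marker using the other lines. I'll write "proximal" only where 4AL-13 and every line broken more distally retain it.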